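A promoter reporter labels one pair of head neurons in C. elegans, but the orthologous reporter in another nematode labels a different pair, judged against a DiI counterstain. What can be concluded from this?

You can conclude that the two reporters appear to behave differently, but not yet that the gene's expression has evolved.

Check cell identity first. Dye filling and cell positions vary between species, so homologous neurons can look like a different pair against DiI. Even a familiar pattern can mislead: front to back, the dorsal trio is ASK, ADL, ASI in C. elegans but probably ADF, ASK, ADL in Pristionchus pacificus. Trace the cells' dendrites and axons, ideally with a second marker. The construct may also lack regulatory elements, so compare several independent lines and detect the endogenous transcript by smFISH or HCR in both species.

If the difference holds, test each reporter in the other species. A pattern that follows the promoter points to cis-regulatory change, while one that follows the host points to a change in trans-acting factors. If only C. elegans is easy to inject, comparing both promoters there is a useful start.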